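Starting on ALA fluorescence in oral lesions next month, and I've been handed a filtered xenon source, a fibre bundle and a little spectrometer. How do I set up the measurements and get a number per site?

I'd excite at 405 nm and report the background-subtracted PpIX peak at 635 nm divided by autofluorescence near 500 nm. That gives a relative index that tolerates modest changes in coupling.

- Check that the source filter passes roughly 390 to 420 nm, and put a 450 nm long-pass before the spectrometer. Use separate delivery and collection fibres, and test for leakage on clean PTFE.
- Warm the lamp for 20 minutes and measure a stable fluorescent standard each session.
- Dim the room and hold the probe perpendicular in light contact, using an approved, low-fluorescence sheath.
- Start around 100 to 500 ms, avoiding saturation. Take three placements per site and a matching dark, shuttering between them to limit bleaching.
- Measure the lesion and matching normal mucosa before ALA and at a fixed time afterwards, typically one to two hours after topical application.

Subtract the dark, fit a smooth baseline to about 580 to 605 and 740 to 760 nm, and integrate the excess over 625 to 645 nm. Let the baseline slope either way: autofluorescence falls here, but xenon light leaking through the source filter can make the background rise. Check its fit on your pre-ALA spectra. Divide the peak area by the 490 to 510 nm signal and take the median of your placements, counting a weak peak only if it clearly exceeds that spectrum's fit uncertainty.

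Keep both parts of the ratio, because lesions often lose green fluorescence, which raises it without extra PpIX. Have patients rinse first, as bacteria on plaque and the tongue also fluoresce red.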